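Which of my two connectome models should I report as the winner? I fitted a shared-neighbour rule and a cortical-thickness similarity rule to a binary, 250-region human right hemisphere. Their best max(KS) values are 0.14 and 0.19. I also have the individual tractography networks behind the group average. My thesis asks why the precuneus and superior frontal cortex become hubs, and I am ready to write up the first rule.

Declaring a winner now could credit a rule with explaining hubs that it puts in the wrong places. Max(KS) is more sensitive to length-matched changes in short edges, which disturb clustering, than in long edges, which do more to decide hub locations. Your ranking mainly concerns local structure. Similar scores can also belong to a nearly intact connectome and a model with over half its edges wrong.

Here is what I would run, with the second step mattering most.

1. Learn what 0.14 means on your data. Gradually exchange real edges for unconnected pairs of similar length, touching each edge once. Work upward in length, downward, and in shuffled order. Follow the degree, clustering, betweenness and length KS values, plus nodal degree correlation, averaged over about 30 repeats. Don't borrow magnitudes, as the rewiring evidence is limited to a single network.
2. Check the actual connections. For edges under 30 mm, from 30 to 90 mm and over 90 mm, divide the number present in both networks by the number in the real one. Report how much of each generated band is false, too. Then correlate degree ranks across regions. Be prepared for good short-edge recovery alongside almost no correct long edges.
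3. Add two competitors, one using only distance and another using similarity between spatially smoothed random maps. If they tie with your rules, the score offers no support for your mechanism.
4. Score your individuals against each other, keeping parcellation and density matched, since coarser atlases raise both max(KS) and degree correlation. A persuasive model reaches the person-to-person range on both.
5. Group possible edges into 10 mm windows. Ask whether each rule's likeliest quartile exists more often than edges in that window overall. If long edges are at chance, revise the rule, because rescoring its samples probably won't fix them.

Your thesis may end up reporting that neither rule locates those hubs.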